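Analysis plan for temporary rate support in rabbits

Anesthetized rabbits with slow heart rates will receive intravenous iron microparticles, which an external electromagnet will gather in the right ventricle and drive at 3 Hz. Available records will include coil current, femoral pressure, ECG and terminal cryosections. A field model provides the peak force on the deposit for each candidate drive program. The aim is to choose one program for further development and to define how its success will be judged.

Adopt brief square pulses with the field fully off between them as the reference program, and rank candidates by captured beats. After steady collection through injection and a further 30–60 seconds, the reference will deliver twice the collection current for 40 ms, then zero for about 293 ms.

Retained iron and modeled force will not determine the ranking. Both can favor programs with a holding current or short gaps, which keep particles in place yet barely pace. Excitation probably requires the particles to loosen and hit the wall afresh, so some washout is acceptable.

For each run, report the measured baseline current, the time at zero per cycle, and the number of femoral pulses synchronized to the coil. The ECG will not be scored because of pulse artifacts. Verify beforehand that the core retains negligible field.

Analyze absent capture separately from fading capture. Follow the former with the reference program, without reinjection, and classify recovery as waveform failure. Investigate the latter using unwashed sections frozen under a magnet before and after pacing. These timings are extrapolated to rabbits and require pilot confirmation.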